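Two treatments leave similar totals of stored lipid in the kidneys of mice with Fabry disease, so they must work equally well. That reading is too quick. The lipid, Gb3, includes hydroxylated forms that hardly respond to enzyme replacement, and this fixed pool can disguise a large difference in the remainder.

Or consider mouse cortical neurons given light stimulation during whisker touch. Poorly tuned cells respond below the sum of the separate inputs, while well-driven cells, for reasons still unclear, do not. Average them and you describe a modest, universal suppression. The two cases share only arithmetic: a concentrated effect gets spread thin.

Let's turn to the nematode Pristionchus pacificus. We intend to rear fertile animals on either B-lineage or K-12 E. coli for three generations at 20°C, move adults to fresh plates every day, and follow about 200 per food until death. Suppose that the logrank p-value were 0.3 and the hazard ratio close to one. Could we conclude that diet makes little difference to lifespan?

Both numbers collapse all ages into one, so a brief effect would be spread over a lifetime. Any age at which food is irrelevant would behave like the stubborn lipid or the unsuppressed neurons. We might declare the diets alike although one prevents many early deaths.

That is what happens in C. elegans at 25°C, where the curves part early and then converge, and logrank can miss a difference of about 15% in mean lifespan. With another species and temperature, it is only a suspicion.

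Even so, neither number would put a ceiling on the lifespan effect. For that, calculate the difference in Kaplan-Meier means and its confidence interval. To settle the timing, run a pilot and graph log daily mortality against age. A constant gap, or one that opens late, favours logrank. If an early gap closes with age, prespecify the early-weighted generalized Wilcoxon test for new, independent trials, and report logrank next to it.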